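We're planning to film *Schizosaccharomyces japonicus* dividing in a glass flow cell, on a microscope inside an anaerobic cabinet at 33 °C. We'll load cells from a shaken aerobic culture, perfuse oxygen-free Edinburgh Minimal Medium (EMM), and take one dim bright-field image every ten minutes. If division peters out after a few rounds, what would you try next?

Phototoxicity is everyone's first suspect, but it is unlikely with such sparse, dim illumination.

I'd look at the fact that you are introducing an instrument and an unverified culture condition together. When two things are new, the more elaborate tends to get the blame, particularly if all seems well at first. Yet your first divisions could be running on lipids made in air. You might spend weeks adjusting flow and coatings when the cells would also stop in a flask.

Although this yeast needs no added sterols, and anaerobic EMM at 37 °C can give near-aerobic growth, different laboratories get different results in that medium. The reason hasn't been identified, so don't count on a warmer stage. For a flow cell, this is a lead to check.

Try flasks in your cabinet at 33 °C, comparing EMM with yeast extract with supplements (YES), alongside aerobic controls. Judge growth only after an anaerobic preculture in the same medium, taken to the end of exponential phase. If EMM fails only without oxygen while YES works, perfuse YES, provided a rich medium suits your question. If both work, investigate the device. In either case, load it from the anaerobic preculture.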